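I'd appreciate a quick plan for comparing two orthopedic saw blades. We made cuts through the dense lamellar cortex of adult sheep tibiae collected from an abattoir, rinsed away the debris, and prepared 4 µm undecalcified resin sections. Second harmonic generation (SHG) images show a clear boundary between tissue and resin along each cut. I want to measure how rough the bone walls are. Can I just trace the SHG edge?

Yes, trace it. The SHG edge misleads at forming surfaces, where unmineralized deep osteoid can outshine mature bone and a mineral map of the same section is needed to separate them. Your walls were sawn through mature cortex after death, so no osteoid could have formed on them. Collagen and mineral end together.

Apply one consistent threshold above the resin background, extract each wall's outline, and skip natural canal openings. Fit a straight baseline, calculate the root mean square deviation from it, and compare blades using each animal as a replicate.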